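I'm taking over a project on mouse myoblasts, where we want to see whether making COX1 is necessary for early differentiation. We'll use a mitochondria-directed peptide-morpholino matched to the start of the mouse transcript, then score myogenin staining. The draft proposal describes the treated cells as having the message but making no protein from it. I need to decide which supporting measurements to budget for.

I can't assume the message stays. In one human line, a 5′ COX1 blocker rapidly depletes it, so I should check for that in mouse cells. Whether the translation block or the binding itself is responsible remains open. Ribosome inhibitors behave differently across labs, so any drug control needs testing in our myoblasts, and steady RNA under it wouldn't prove a morpholino artifact. I'll budget for protein labeling and separate RT-qPCR at 24 hours, with an internal-site control. If silencing is selective, I'll proceed and describe any RNA loss too.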